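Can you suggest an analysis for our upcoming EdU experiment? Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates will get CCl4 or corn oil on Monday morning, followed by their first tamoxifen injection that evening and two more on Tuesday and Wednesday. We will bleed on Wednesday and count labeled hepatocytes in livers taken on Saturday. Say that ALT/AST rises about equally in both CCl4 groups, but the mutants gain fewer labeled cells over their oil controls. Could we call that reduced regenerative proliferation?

Yes, you could. Low labeling is misleading when mice lose endothelial Wls ahead of CCl4, since they then have no detectable injury to respond to. Yours receive their first tamoxifen after the dose, and the matching Wednesday enzymes would show comparable damage, so the standard analysis applies.

Calculate the EdU-positive fraction of hepatocytes for each mouse, and fit genotype, treatment and their interaction, with the mouse as the unit. If the interaction supports a smaller increase in mutants, report that endothelial Wls loss reduces hepatocyte proliferation after injury.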